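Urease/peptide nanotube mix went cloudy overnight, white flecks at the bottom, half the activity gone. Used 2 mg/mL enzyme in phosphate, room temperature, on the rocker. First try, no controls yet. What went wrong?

My best bet is that urease aggregated during a night of rocking at room temperature. Next time, try 0.5 mg/mL for two hours at 4 °C without rocking, with 1 mM EDTA to protect its thiols from trace metals.

First, spin this batch and assay the supernatant and resuspended flecks, since active flecks may be loaded tubes that your sampling missed. Then run each component alone, and the mixture, both rocked and still:

- If urease alone clouds or loses activity, the gentler conditions should help.
- If only the mixture clouds, enzyme is probably bridging the tubes, so lower the loading.
- If tubes alone clump, try 20 mM HEPES instead of phosphate.

If the mixture still loses activity without clumping, pellet and resuspend the tubes in fresh buffer before adding urease, since leftover unassembled peptide inhibits some enzymes. If binding itself costs activity, try a more weakly charged peptide.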